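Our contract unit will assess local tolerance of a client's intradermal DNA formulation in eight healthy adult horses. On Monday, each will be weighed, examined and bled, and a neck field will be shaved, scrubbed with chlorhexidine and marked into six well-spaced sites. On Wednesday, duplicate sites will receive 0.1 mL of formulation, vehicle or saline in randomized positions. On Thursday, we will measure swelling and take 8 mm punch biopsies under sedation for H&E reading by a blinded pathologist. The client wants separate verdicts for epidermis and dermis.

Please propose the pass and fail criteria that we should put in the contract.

The dermal verdict looks well supported. Saline accounts for needle trauma, vehicle separates the carrier from the DNA, and spacing and randomization limit spillover and position effects. Sampling at 24 hours will miss delayed reactions, but is reasonable for a claim about acute tolerance.

The epidermal verdict is less secure, because it needs nearly normal epidermis at the control sites. Shaving removes surface layers, and scrubbing freshly shaved skin with chlorhexidine can add irritation. By Thursday, three days later, the whole field could show erosion, crusting, thickening and neutrophil entry, which are the very changes an irritant formulation would cause. Saline sites would reveal that damage, but could not recover a modest effect hidden within it. A criterion of "no worse than saline" could then pass the product simply because everything was injured. I cannot say how strongly your horses will react, but the risk is cheap to reduce.

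I would replace Monday's shave and scrub with clipping that leaves short stubble and a gentle saline rinse. The contract should also declare a layer not evaluable if its saline sites average above 1 on a 0 to 4 histology scale in more than two horses. Otherwise, averaging duplicates, each layer passes for 24-hour tolerance if the formulation exceeds saline by no more than one grade in at least seven of eight horses, and fails if it does not. Formulation-related ulceration or necrosis beyond the needle track fails the affected layer outright, and the dermis also fails if swelling diameter exceeds saline by over 20 mm in two or more horses. These thresholds are my judgment and need the client's agreement before dosing.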